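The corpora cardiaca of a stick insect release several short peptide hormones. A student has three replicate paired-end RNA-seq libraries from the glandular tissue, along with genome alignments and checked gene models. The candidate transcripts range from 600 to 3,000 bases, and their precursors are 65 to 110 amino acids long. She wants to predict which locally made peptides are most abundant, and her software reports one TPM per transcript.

Question 1. Why might the highest TPM belong to a minor peptide?

Answer. Only about 200 to 330 bases of each transcript encode the precursor. Heavy coverage of a long 3′ untranslated region can produce a large TPM even when those coding bases have few reads. Adjusting for transcript length merely averages the two regions together.

Question 2. What should she calculate instead?

Answer. She should find each gene's coding depth, which is the number of bases aligned from start to stop divided by coding length. Overlapping mates count once, and multimappers count fractionally. She then expresses each depth as parts per million of the total for all coding genes in that library, and ranks the three-library means.

Question 3. What must she see before trusting a winner?

Answer. Its coverage plot should show reads through the mature hormone region. She should also inspect genes whose positions changed greatly, accepting the demotion when untranslated reads explain it. Because this approach is not yet validated and measures only RNA, peptide mass spectrometry is the best further test.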